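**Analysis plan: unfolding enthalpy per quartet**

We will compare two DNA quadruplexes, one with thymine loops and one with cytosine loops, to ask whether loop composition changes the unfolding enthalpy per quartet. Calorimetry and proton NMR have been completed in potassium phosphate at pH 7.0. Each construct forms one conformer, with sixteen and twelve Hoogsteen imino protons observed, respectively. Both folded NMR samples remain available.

Before normalizing, we will recount both samples at pH 7.0, 6.5, 5.8, 5.0 and 4.5 without reannealing. Protonation exchange in stacked C•C pairs can conceal a whole quartet near neutrality, and dividing by three instead of four would inflate the result by a third. Cooling cannot substitute, since loop motion may continue.

Each enthalpy will be divided by A/(4a), using total Hoogsteen imino area A and one-proton area a from the fullest spectrum. Because evidence for such concealment is slim, we will require persistent aromatic fingerprints and populations, or report the count as unresolved.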